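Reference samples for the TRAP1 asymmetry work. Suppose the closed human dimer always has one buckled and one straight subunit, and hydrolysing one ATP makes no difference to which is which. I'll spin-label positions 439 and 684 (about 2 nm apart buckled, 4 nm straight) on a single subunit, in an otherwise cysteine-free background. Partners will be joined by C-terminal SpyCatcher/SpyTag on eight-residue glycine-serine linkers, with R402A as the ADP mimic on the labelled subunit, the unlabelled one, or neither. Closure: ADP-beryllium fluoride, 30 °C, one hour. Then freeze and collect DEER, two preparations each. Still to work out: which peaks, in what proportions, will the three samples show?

DEER measures the distance between the two spins in each frozen molecule and adds these up across the sample. With both labels on one subunit, each dimer reports only that subunit's shape: about 2 nm if buckled and about 4 nm if straight. The relative peak areas therefore show how often the labelled subunit takes each role. Covalent joining prevents partner exchange, so the mutation stays on the intended side.

Every closed dimer has one subunit of each shape. With no mutation, the labelled subunit is equally likely to be either. Taking R402A as a faithful mimic of the ADP state, and hydrolysis as having no influence on which side buckles, placing it on either partner leaves those odds unchanged.

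Could the Spy junction favour one side, given that its two halves differ? It would have to transmit strain to the buckling region. It sits beyond the C-terminal dimerisation domains on flexible eight-residue linkers, so appreciable bias is unlikely, and all three samples share it.

The expected distributions are the same throughout:

- With R402A on the labelled subunit, peaks appear near 2 and 4 nm, at roughly 50:50.
- With R402A on the unlabelled subunit, the same peaks appear at roughly 50:50.
- With no R402A, they again appear at roughly 50:50.

Compare integrated areas, since peaks of different widths will have different heights. Both preparations of each sample should agree within fitting error.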